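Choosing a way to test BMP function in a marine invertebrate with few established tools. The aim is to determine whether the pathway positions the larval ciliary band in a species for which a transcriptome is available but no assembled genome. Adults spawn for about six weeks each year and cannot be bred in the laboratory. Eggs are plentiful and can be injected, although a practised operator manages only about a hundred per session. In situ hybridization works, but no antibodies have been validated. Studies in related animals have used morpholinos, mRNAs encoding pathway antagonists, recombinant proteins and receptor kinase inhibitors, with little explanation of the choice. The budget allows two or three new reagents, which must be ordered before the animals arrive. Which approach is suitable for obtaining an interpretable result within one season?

I would use a receptor kinase inhibitor, DMH1, paired with recombinant BMP4. Both go into seawater, so you can treat thousands of embryos and control timing without a genome. Opposite shifts in the band would be persuasive evidence.

1. Order K02288 as the third reagent, since a chemically distinct inhibitor helps exclude off-target effects. Avoid dorsomorphin, which is poorly selective.
2. Before spawning, prepare probes for the band, its flanking territories and a likely BMP target, such as smad6 or id. The target replaces antibody staining as your pathway readout.
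3. In week one, try roughly 0.1 to 10 µM inhibitor and 10 to 500 ng/ml BMP4, with DMSO and BSA controls. Choose the lowest doses that change the target without general delay.
4. Next, compare treatment windows before, during and after gastrulation, to help separate effects on the whole axis from later band positioning.
5. Repeat the best conditions in three independent crosses, fixing spare embryos for in situs after the season.

If the drugs fail or the protein cannot get in even with egg envelopes removed, inject noggin or bmp2/4 mRNA, cloned from your own cDNA. Injecting one blastomere is also better for testing a local source. Morpholinos suit later questions about individual genes, but need reliable sequence and more controls than your injection rate comfortably allows.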